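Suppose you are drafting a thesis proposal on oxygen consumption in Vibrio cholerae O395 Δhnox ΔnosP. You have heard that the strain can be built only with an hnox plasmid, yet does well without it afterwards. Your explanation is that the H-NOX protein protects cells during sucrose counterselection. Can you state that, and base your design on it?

No, that explanation is unproven. Recovering a colony requires both getting through construction and growing afterwards. The cured mutant grows almost normally, so the obstacle lies in construction. But the plasmid route introduces a vector and its culture conditions along with hnox, so success cannot single out the protein.

Build on viability, which makes depletion unnecessary. Passage without kanamycin, pick sensitive clones and sequence before and after. Test extra mutations, including this strain's unintended nadC deletion, by restoration and separate deletion. Then measure oxygen consumption beside wild type and both single mutants, omitting antibiotic and inducer.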